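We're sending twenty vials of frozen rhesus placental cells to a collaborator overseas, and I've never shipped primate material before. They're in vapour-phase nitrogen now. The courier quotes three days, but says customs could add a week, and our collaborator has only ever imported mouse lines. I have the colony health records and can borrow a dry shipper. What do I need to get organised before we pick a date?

Start with the permits, which can take several months. Rhesus macaques are on CITES Appendix II, which generally covers their cells too, so your collaborator's mouse paperwork won't be enough. I'd only pick a date once these are settled:

- Apply to your national CITES Management Authority for an export permit. Expect to supply animal IDs and evidence of origin and captive breeding. Imported animals may mean re-export paperwork.
- Have your collaborator ask their authorities about a CITES import permit (required in the EU and UK, for example), animal health authorisation and designated entry ports. Get any required veterinary certificate wording now, as colony records alone may not suffice.
- Ask your biosafety officer to classify the cells using the health records, particularly B virus status. Primary macaque material often travels as UN3373, Category B, requiring compliant packaging and a trained shipper. The recipient needs biosafety approval too.
- Complete the material transfer agreement, customs invoice and vial inventory. The name Macaca mulatta, description and quantities should match the permits.
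- Use a courier and broker with CITES experience, and have them review the documents beforehand. Agree who arranges inspection and permit endorsement at export, since a missing stamp can mean seizure. US exports also need Fish and Wildlife Service clearance.

Plan for ten days in transit, with a shipper that holds for at least fourteen and preferably twenty-one. Charge the borrowed one according to its manual, pour off free liquid and weigh it daily for several days to estimate its real hold time. If it falls short, rent one. Add a temperature logger and an upright protective case, because lying sideways sharply cuts hold time, and ask whether the courier can recharge it during a customs hold.

If the cells are irreplaceable, send a few vials first and the rest after a successful thaw. Each consignment normally needs its own permit, so apply for both together. Dispatch on a Monday, clear of holidays at either end.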